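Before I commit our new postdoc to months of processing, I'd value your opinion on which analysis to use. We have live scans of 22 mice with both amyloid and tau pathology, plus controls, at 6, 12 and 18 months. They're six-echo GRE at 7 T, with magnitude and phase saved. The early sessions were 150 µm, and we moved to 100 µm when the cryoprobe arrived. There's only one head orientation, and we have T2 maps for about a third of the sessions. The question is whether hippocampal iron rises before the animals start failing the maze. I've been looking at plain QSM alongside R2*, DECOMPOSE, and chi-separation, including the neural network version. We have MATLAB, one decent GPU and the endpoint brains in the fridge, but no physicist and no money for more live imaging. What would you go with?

I'd go with plain QSM alongside R2*. Both work for every session, and a rise in both supports iron, whereas myelin loss tends to raise susceptibility but lower R2*. Your bigger risk is that the resolution and coil change is confounded with age.

1. Crop the 100 µm complex data in k-space to 150 µm. Compare against controls within each setup, since cropping won't remove coil effects.
2. Pilot a SEPIA pipeline on about six scans, using ROMEO, V-SHARP and iLSQR, then freeze it. Allow two to three weeks.
3. Extract hippocampal medians blind to group, excluding veins and edges. Use one reference region and check that a second gives the same conclusion.
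4. Fit a mixed model with genotype, age, their interaction and a random effect for mouse, adding hardware if separable from age. Then test whether early values predict later maze decline.
5. Use the endpoint brains for ICP-MS on one hippocampus and iron, amyloid, tau and myelin stains on the other. Do this soon, because prolonged formalin storage can leach iron.

DECOMPOSE needs no T2 map and is worth adding if R2* rises while QSM stays flat, suggesting cancellation, though six echoes limit the fit. Run it at matched resolution too. In fixed amyloid-bearing mouse cortex, coarser voxels can raise its paramagnetic component while weakening the diamagnetic one, so your early scans might read as iron-rich and hide a real rise. That's uncertain in live hippocampus, so check by processing a few 100 µm scans before and after cropping.

Keep chi-separation as a cross-check in sessions with T2 maps. I'd skip the network, which was trained on human brains and would need validation of its own.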